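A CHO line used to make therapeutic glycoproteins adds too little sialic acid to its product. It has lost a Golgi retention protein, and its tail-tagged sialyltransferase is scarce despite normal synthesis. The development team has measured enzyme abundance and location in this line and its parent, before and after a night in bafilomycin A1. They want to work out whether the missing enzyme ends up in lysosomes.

Consider a simple model with synthesis rate s, rate constant e for Golgi exit toward lysosomes, and digestion constant d. The Golgi pool G and intact lysosomal pool L obey:

dG/dt = s − eG

dL/dt = eG − dL

At steady state, L = eG/d.

Bafilomycin lowers d, but it also neutralizes the Golgi and apparently lowers e. As e approaches zero, G grows while L gains almost nothing. Rescued enzyme can thus sit in the Golgi even if lysosomes normally destroy all of it. This effect is inferred from images and varies between lines.

Omitting the drug preserves e, but a large d makes L tiny despite substantial delivery. We therefore need to lower d separately and detect digestion products.

Accordingly, isolate lysosomes from both lines without bafilomycin, either untreated or after 24 hours of E64d, leupeptin and pepstatin A. Exclude Golgi and endoplasmic reticulum contamination, blot for intact enzyme and tail fragments, which staining can miss, and divide by a lysosomal membrane marker. Fragments and an inhibitor-dependent excess over the parent support delivery. Their absence settles nothing, since d may remain large.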